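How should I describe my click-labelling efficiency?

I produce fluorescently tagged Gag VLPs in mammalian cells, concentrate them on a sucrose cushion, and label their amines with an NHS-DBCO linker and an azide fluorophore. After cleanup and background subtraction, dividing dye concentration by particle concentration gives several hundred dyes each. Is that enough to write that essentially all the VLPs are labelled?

A bulk average includes every particle in the tube, including co-purified extracellular vesicles. These can take nearly all the dye while most VLPs remain undetectably labelled, despite coming from the same cells.

Check whether vesicles explain your average, M. Get their fraction, f = 1 − VLPs/total, from fluorescence and scatter tracking. Measure dyes per vesicle, E, using mock-transfected material matched for culture history, vesicle concentration and reaction conditions. Then estimate dyes per VLP as (M − fE)/(1 − f), with errors. Quote a labelled percentage only after imaging how many Gag spots have dye within about 200 nm.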